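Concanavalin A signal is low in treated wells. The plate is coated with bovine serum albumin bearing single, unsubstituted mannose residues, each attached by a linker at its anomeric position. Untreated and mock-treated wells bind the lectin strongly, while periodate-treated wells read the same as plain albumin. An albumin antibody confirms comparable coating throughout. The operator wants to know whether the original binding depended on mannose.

The usual reading takes signal lost after periodate as evidence of sugar recognition. Its weakness is that complex glycans are only partly modified, and resistant inner residues may become accessible, even increasing some lectins' binding. Here, however, each sugar is a lone mannose with oxidizable vicinal diols, and nothing lies beneath it to uncover. Go ahead with the ordinary interpretation. Subtract the plain albumin background, compare treated with mock-treated wells, and report the binding as mannose-dependent. The low signal means the control worked.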